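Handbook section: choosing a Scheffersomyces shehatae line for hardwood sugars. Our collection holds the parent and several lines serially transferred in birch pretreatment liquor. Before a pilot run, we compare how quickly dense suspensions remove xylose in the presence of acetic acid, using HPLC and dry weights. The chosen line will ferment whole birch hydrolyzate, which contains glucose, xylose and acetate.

Assay every line from both a glucose and a xylose preculture, because the two can give opposite rankings. Growing everything on xylose gives tidy curves, but cells in hydrolyzate use glucose first and must then induce xylose metabolism under acid stress. Adaptation may have improved that very step.

1. Split each line and the parent between defined media containing 50 g/L glucose or 50 g/L xylose. Keep everything else identical so that differences trace to the sugar.
2. Harvest at the same growth stage with sugar remaining, since running out of glucose can lift repression.
3. Wash without sugar and pitch promptly at an optical density of 40–50. This carries the cells' existing state into the assay.
4. Ferment 60 g/L xylose with 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration. The acid-free flasks distinguish generally better switching from acid-tolerant switching. Expect acid to slow glucose-grown cells more.
5. Calculate q = xylose concentration decrease / (elapsed time × mean biomass concentration). Start at pitching so that lag counts, and use one endpoint before any flask runs out. Record ethanol yield, since uptake alone does not guarantee product.
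6. Rank against the parent within each preculture. Divide glucose-grown q by xylose-grown q; a value near one means switching costs little. Test for a strain × preculture interaction before pooling, because averaging can hide a reversal.
7. If rankings conflict, follow the glucose-grown one for whole hydrolyzate. The xylose-grown one applies when induced cells enter low-glucose liquor.
8. Confirm finalists in birch hydrolyzate. Include volumetric rates, because a line that is fast per cell may grow poorly.

Evidence for reversal is limited, comes from a related yeast and does not establish a mechanism. Step 6 shows whether it occurs in our lines.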